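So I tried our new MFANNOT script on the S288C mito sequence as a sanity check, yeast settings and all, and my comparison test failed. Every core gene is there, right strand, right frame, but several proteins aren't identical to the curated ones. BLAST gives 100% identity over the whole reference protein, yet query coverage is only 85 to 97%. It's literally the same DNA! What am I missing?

Your predicted proteins almost certainly have extra residues at the N terminus because the yeast setting, table 3, lets MFannot start at an upstream ATA. If the whole reference matches perfectly but covers only 85 to 97% of your query, your protein contains the correct one plus an overhang, which BLAST leaves out of the identity score.

The same DNA can give both answers because start selection is a judgement. The AT-rich leaders offer plenty of ATA codons, but ATA is not an established start in these genes. Curated starts also draw on conservation and experimental evidence.

1. Look at the BLAST coordinates by adding qstart, qend, qlen, sstart, send and slen to the tabular output. I'd expect sstart to be 1, qstart to exceed 1 and qend to equal qlen. If the overhang is at the C terminus instead, check stop handling and the final exon boundary.
2. Rerun MFannot with table 4 (`-g 4`) for coordinates. This avoids its ATA starts and keeps the same stop codons. Then join the exons, translate them yourself with table 3 and list table 3 in exported records. Discard MFannot's table 4 proteins, which have leucine instead of threonine at CTN and isoleucine instead of methionine at ATA.
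3. If overhangs remain, compare the raw MFannot output with your extracted CDS. If MFannot has the curated start, your script is extending it, perhaps by taking the longest ORF. If both have the earlier start, it's the annotator's call. Read the masterfile comments too, as they can list alternative starts that a parser drops.
4. Correct any remaining starts. Align each protein with curated orthologues and choose the in-frame ATG matching the conserved N terminus. Update the CDS coordinates as well as the protein, and log the original call. Flag cases without a convincing ATG for manual review, and apply the rule only to core genes, since intron ORFs often lack their own start.
5. Rerun the test, keeping exact identity as the requirement for corrected proteins. Add another curated genome as well, since correcting S288C against itself proves little.

Check starts in the DNA, because table 3 translates ATA as methionine, so trimming to the next M can still land on the wrong codon.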